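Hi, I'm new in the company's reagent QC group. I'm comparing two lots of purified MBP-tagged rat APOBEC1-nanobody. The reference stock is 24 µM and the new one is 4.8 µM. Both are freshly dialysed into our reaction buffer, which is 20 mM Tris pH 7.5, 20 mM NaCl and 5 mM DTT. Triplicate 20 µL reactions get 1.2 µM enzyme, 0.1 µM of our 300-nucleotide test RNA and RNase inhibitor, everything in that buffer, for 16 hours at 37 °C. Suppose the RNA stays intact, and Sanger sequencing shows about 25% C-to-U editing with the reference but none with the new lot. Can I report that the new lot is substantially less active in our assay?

The stocks differ fivefold, so I first want to know what else changes when I match the enzyme concentration. Reaching 1.2 µM in 20 µL takes 1 µL of the reference and 5 µL of the new lot, or 5% against 25% of the reaction. That would matter if the stocks brought in salt, glycerol or imidazole. But both are freshly dialysed into the reaction buffer, and everything else is in that buffer too, so the extra 4 µL simply replaces the same solution. The fresh dialysis also gives me no reason to suspect a difference in DTT.

Could the new lot have destroyed the substrate? A contaminating nuclease would have plenty of time in 16 hours, but the RNA stays intact. The protein might aggregate at only 20 mM NaCl, or carry bound RNA from purification that blocks it. However, both lots face identical conditions, so if only one suffers, that explains its poor performance and leaves the comparison valid.

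Next I consider the measurements. An ordinary error in protein concentration would shift the editing somewhat, but with a nominal twelvefold excess of enzyme over RNA and an overnight incubation, it is unlikely to erase it. Triplicates make a single missed addition an implausible explanation, and the working reference shows that the RNA, reverse transcription and sequencing can reveal editing.

Sanger traces cannot reliably show editing below roughly 5%, so seeing none does not establish zero activity. Still, 25% is well clear of that floor. A long endpoint reaction cannot give me a ratio of rates either, though any plateau in the reference would tend to understate the gap.

Yes, I am confident this supports reporting the new lot as substantially less active in this assay. I would write that, at 1.2 µM enzyme for 16 hours at 37 °C, the reference gave about 25% editing and the new lot gave no editing detectable by Sanger sequencing, in triplicate reactions with intact RNA.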